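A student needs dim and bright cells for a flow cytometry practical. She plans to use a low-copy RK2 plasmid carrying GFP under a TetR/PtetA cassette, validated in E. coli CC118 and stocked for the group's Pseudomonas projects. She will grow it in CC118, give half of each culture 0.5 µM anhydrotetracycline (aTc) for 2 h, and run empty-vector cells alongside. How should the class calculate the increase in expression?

Subtract the empty-vector signal from both readings before dividing. Each reading is the sum of the cells' own fluorescence, B, and their GFP. Untreated cells give U = B + g, while treated cells give I = B + f × g, where f is the fold induction. Rearranging gives f = (I − B)/(U − B). If U cannot be distinguished from B, report both signals, since the denominator is too uncertain for a useful ratio.

Calling U the off state assumes that the cassette is repressed in the host being measured. That needs checking with and without aTc after a move to another species. At least one cassette regulated in E. coli stays almost fully on in a P. putida strain derived from EM42, although experience differs by lab and other Tet designs work as switches in that species.

This student is using CC118, the very host in which the plasmid was validated, so no transfer is involved. She should run the practical as planned, with untreated cells as the off sample.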